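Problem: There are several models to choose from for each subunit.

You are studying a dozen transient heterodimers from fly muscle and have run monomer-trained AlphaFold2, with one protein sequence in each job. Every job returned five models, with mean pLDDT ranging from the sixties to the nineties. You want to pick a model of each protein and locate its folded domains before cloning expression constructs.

Choose by pLDDT as usual. Confidence can fall short when two chains are predicted together and you must judge their docking. There, interface energy after constrained relaxation can discriminate better, although reports are mixed and it needs checking against solved complexes. Your jobs each contained one sequence, so there is no docking to judge and no interface to score. Take the model with the highest mean pLDDT, identify domains from the per-residue values and the PAE plot, and place construct ends just outside them. Confirm your choices with small-scale expression.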